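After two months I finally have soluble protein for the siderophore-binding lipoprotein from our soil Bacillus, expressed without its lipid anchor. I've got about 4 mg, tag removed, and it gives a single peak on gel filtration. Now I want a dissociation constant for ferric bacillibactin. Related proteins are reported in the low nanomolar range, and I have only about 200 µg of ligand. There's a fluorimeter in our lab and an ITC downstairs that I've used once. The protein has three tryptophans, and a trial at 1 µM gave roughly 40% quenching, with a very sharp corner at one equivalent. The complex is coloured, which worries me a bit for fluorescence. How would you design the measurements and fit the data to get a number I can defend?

I'd use fluorescence, with much less protein. The sharp corner at 1 µM gives you the stoichiometry and shows that the protein is active, but only puts an upper limit on Kd. Direct ITC would probably also be too steep to fit well.

Start with 20 nM protein in 2 to 3 mL of filtered buffer at pH 7.4, in a stirred quartz cuvette at 25 °C. Excite at 280 nm with a narrow slit and read near 340 nm with a wide one. First check that protein alone gives a steady signal, since adsorption and bleaching both mimic quenching. If it drifts, try 0.005% Tween 20 and close the shutter between readings.

Add ligand in 15 to 20 steps up to about 300 nM, clustering points around equivalence and letting each settle. Run triplicates at 20 and 50 nM protein, adding 10 nM if the signal allows. Each uses under 1 nmol of your roughly 200 nmol. Measure the ligand stock by its visible absorbance, because concentration errors carry into Kd.

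The colour should hardly matter at these concentrations. Confirm this by titrating N-acetyltryptophanamide identically, which also gives you a correction if needed.

Subtract a ligand-into-buffer blank, correct for dilution, and fit the quadratic binding equation, since a hyperbola ignores ligand depletion. Fit globally with a shared Kd and separate endpoints, fixing the active fraction from a careful 1 µM titration. Report the residuals and a profile likelihood 95% confidence interval. Agreement between separate fits at different protein concentrations is your best defence.

If the corner stays sharp and Kd fits below about a tenth of your lowest protein concentration, report an upper limit or compete against a weaker ligand of measured affinity, ideally by displacement ITC. For an independent check of stoichiometry, one small-cell ITC run with 10 µM protein and 100 µM ligand in matched buffer costs only about 10 nmol of ligand.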